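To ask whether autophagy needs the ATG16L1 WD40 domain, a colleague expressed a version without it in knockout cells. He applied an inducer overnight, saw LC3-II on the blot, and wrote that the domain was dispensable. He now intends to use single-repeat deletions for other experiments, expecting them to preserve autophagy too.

Neither conclusion follows. Overnight stimulation can hide both an hours-long delay and poor basal degradation. Partial deletion is also the harsher change, because a propeller missing one repeat supports almost no lipidation and may lose FIP200 binding without losing the site.

He should run both deletion types beside knockout and equally expressed full-length controls, measuring bafilomycin-dependent LC3-II accumulation at 0, 1, 3, 6 and 12 hours. He should also compare long-lived protein loss directly between untreated lines. The evidence is limited and inconsistent across labs, so those checks must decide for his cells.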